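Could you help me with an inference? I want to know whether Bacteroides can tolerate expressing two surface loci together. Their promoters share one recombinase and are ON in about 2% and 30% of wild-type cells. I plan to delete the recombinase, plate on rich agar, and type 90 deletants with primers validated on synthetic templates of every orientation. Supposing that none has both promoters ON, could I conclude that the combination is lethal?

Most people would first ask whether the PCR can see the ON orientations, but your synthetic templates answer that. What concerns me is that you would be arguing from absence in a collection made by halting a reversible process. Such a collection inherits the proportions that held when the process stopped. A state that was scarce stays scarce, however harmless it is.

Here the deletion halts the flipping. If the promoters are independent, only 0.6% of cells are doubly ON, so 90 independent deletants would miss that class more often than not. Colonies from a shared integrant may be more alike still. You could end up calling a healthy strain lethal.

Since deletants mostly repeat the dominant orientations, give one of them a fresh chance to switch. Introduce the intact recombinase gene, with a working promoter, on a replicating shuttle plasmid, and grow under selection. This can remove the wild type's bias, possibly through higher expression, though that is unproven. When PCR shows both orientations of each promoter well represented, passage several cultures without antibiotic and patch for sensitive colonies. Type these, allowing about 30 for a combination expected at 10%, and confirm that plasmid and recombinase gene are gone. One stable, doubly ON isolate would argue against lethality. If none appears, try installing that combination by allelic exchange before drawing a conclusion.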